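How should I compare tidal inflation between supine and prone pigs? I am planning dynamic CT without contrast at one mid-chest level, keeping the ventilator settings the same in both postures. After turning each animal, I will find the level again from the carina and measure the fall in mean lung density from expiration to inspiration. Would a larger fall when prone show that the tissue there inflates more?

It would not show that by itself. Finding the level again aligns your starting position, but lung still passes through the plane within each breath, and turning the pig could change both that movement and the density of nearby tissue.

With contrast-enhanced dynamic CT in ventilated pigs, density midway between carina and diaphragm increases cranially, so motion probably cancels some of the fall. Different labs get different answers, though, and you cannot assume it for unenhanced or prone scans.

Test both postures in a few pigs. Collect three side-by-side 5 mm slices simultaneously during ventilation, with yours in the middle, using no contrast and your usual segmentation. Compare their means without pooling postures, breath phases or injury groups, and verify caudal movement from a landmark.

Where density rises cranially and tissue moves caudally, that posture's fall probably errs on the low side. Similar densities imply little motion bias, whereas a cranial decrease may enlarge the fall. Report both falls unadjusted for the fixed plane, and if the profiles or movement differ, do not attribute the whole posture difference to inflation.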